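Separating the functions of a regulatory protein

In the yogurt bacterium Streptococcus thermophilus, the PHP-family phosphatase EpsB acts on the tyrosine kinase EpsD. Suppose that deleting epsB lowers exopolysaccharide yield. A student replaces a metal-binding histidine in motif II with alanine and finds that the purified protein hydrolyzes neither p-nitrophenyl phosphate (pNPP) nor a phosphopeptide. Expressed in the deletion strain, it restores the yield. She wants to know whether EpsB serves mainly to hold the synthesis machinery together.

She must first show that the mutant cannot dephosphorylate EpsD. A PHP enzyme missing this histidine can fail on both artificial substrates yet clear its partner kinase about as well as wild type in an endpoint assay. Her rescue could therefore reflect ordinary catalysis. The evidence for such mismatches is narrow, so each mutant needs a direct test.

She should also replace the motif III catalytic arginine with alanine, which is more likely to abolish activity. Each variant is incubated with the autophosphorylated kinase, using 5 µg of each protein in 50 µl at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Wild-type, no-enzyme, and EDTA reactions serve as controls. After immunoblotting, she divides each phosphotyrosine-to-total-kinase ratio by the no-enzyme ratio. A variant qualifies as inactive only if this value stays near one while wild type removes the signal.

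She then complements with a qualifying variant and checks its abundance and folding. Failure to rescue means catalysis is probably required. Rescue with EpsD still hyperphosphorylated supports a structural role.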